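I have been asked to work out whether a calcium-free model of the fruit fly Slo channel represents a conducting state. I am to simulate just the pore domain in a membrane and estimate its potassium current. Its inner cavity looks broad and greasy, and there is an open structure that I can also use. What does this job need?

I should drop backbone restraints after 50 ns, relax for 200 ns without voltage, and then measure current and cavity water, treating the open structure likewise. Holding the helices could manufacture an open verdict. It does in calcium-free Aplysia BK pores under CHARMM36m, which otherwise narrow slightly, lose most cavity water and conduct about a tenth as much. I don't know that the fly pore follows suit, so I'll keep a few restrained replicas for comparison. If only the released test pore compacts and dries, I'll report currents for both conformations.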